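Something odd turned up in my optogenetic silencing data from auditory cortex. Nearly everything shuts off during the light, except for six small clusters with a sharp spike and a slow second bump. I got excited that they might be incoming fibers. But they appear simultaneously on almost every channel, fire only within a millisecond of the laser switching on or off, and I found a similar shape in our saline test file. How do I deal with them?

Those are almost certainly light artifacts, so exclude all six. Real fibers would appear on a limited set of channels and would not show up in saline. Abrupt light changes produce a photoelectric transient at the electrodes, and filtering turns it into a spike with a slow second bump.

1. Label the clusters as noise, and keep the saline comparison as your justification.
2. Blank from about 0.5 ms before to 2 ms after each laser edge, longer if the raw trace needs it. Interpolate across the gap before filtering to prevent ringing, then apply a common median reference and sort again.
3. Omit those windows from your firing rates, including matched windows in control trials. Check the real units for sharp peaks at the laser edges, since stray artifacts can make silencing look weaker.
4. Next time, ramp the light on and off over 5 to 10 ms, use the lowest effective power, and aim the fiber away from the contacts. A longer off ramp, around 100 ms, also reduces rebound firing.

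If the artifact persists, repeat the saline test with the light blocked. Anything left is electrical pickup from the driver, so separate its cables from the headstage and check grounding.

To look for real afferents, search for spatially localized units that still respond to sound at short latency during the light.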